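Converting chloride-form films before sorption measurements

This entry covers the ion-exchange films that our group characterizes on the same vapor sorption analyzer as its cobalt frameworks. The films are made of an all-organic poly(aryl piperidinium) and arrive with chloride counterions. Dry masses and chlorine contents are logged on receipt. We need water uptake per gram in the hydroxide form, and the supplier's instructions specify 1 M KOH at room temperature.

1. Check for structural metal, because strong base can extract it. Co2Cl2(bbta) can shed Co(OH)2 in KOH, so it gets three 24-hour, room-temperature treatments with 1 M ammonia at 1 mL per mg. Findings on that vary among groups, so verify such batches by diffraction.
2. Use KOH as directed for these films, since an organic polymer has no metal to extract.
3. Renew the bath until chloride release ends, because fresh solution drives the exchange.
4. Rinse with CO2-free water under nitrogen to remove excess base without forming carbonate.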